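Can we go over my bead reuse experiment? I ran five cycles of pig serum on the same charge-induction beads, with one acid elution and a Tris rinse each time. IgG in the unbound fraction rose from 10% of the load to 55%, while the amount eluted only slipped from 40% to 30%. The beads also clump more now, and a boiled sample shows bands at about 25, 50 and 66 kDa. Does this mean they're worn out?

They're more likely fouled than worn out. In cycle one, 90% of the IgG left the unbound fraction but only 40% eluted, so up to half the load stayed on the beads, less any wash losses. The boiled sample agrees: 25 and 50 kDa fit IgG light and heavy chains, and 66 kDa fits albumin. Retained protein blocks sites and makes beads sticky, and a Tris rinse won't remove it.

Here is what I'd do:

1. Strip the beads with 0.1 M glycine or citrate at pH 2.5 to 3, then rinse with water.
2. Clean with NaOH for 15 to 30 minutes. Cellulose or agarose resins generally tolerate 0.5 M, but check the supplier's limit for magnetic or silica beads. If alkali is unsuitable, try 6 M guanidine hydrochloride.
3. Rinse with binding buffer until the pH returns to normal.
4. Compare equal amounts of cleaned, uncleaned and fresh beads on the same serum, measuring IgG in the unbound fraction, washes and eluate.

If unbound IgG returns to about 10%, the beads are fine and need cleaning after every cycle. If binding stays poor or clumps persist after two cleanings, replace them.

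Your elution also needs attention, since recovery was poor from the start. Use three elutions of at least five bead volumes each, checking that the eluate reaches pH 4 or just below before neutralizing. If these are MEP beads in a concentrated suspension, weak buffer can leave most IgG bound, and stronger acetate or more volume may help more than lower pH. This varies between systems, so compare 0.05, 0.2 and 0.5 M acetate at pH 4 on aliquots, checking IgG yield and any extra albumin on a gel. Spinning and filtering the serum will also slow fouling.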